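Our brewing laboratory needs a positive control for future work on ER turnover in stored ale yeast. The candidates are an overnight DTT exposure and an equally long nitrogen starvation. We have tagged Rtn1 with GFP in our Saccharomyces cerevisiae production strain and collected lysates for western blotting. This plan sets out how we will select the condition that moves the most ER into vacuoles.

Selection will rest on imaging. DTT can suppress the proteolysis that frees GFP, so westerns might reject the better control. Autophagosome counts would also undersell DTT, which sends ER straight into budding yeast vacuoles.

Using a lumen marker to outline vacuoles, we will calculate background-corrected vacuolar GFP divided by whole-cell GFP at matched times, then subtract the untreated value. The candidate with the larger increase will be chosen. Because this measure is pH-sensitive and has not been validated, we will confirm the choice by looking for vacuolar ER in electron micrographs.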